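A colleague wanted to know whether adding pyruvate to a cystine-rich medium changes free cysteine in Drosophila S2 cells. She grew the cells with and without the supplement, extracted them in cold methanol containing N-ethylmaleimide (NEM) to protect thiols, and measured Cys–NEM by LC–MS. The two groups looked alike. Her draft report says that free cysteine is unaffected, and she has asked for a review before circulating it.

Repeat the extraction in plain 80% methanol, without NEM, and measure 1DC and 3GC. These are the stable conjugates that cysteine forms in living cells with dihydroxyacetone phosphate and glyceraldehyde-3-phosphate, so they serve as surrogates for its free pool.

The draft's conclusion does not follow from Cys–NEM. Pyruvate holds cysteine in a reversible thiazolidine, 2MTDC. As NEM consumes free cysteine, the thiazolidine releases more, and that gets capped too. Even 0.5 mM NEM can erase a real difference.

Separate the conjugates by HILIC ([M+H]⁺ 194.0482 for both), divide each area by that of its labelled standard, and compare with unsupplemented cells. Measure 2MTDC in an aliquot without standards, which carry NEM if quenched with it. Lower conjugates and higher 2MTDC, alongside her unchanged Cys–NEM, would indicate sequestration.

Check triose phosphates and spent medium, since altered precursors or export could also move the signal. The supporting evidence comes from cancer cells, so she should confirm that the conjugates rise with medium cystine in S2 cells. She can then report fold changes, but not concentrations.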